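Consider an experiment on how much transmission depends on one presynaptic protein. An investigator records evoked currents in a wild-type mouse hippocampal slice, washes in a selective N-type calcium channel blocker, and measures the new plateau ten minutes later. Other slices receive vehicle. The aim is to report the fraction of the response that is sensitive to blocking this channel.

Had the channel been silenced by RNAi for days, its active-zone partners might also have dwindled and would need measuring. A ten-minute drug application leaves little opportunity for such changes in expression, so the standard calculation applies. For each cell, take 1 − (plateau amplitude / baseline amplitude). Confirm that access resistance stayed stable, compare with vehicle recordings to account for rundown, and summarize across animals with a confidence interval. The result can be reported as the blocker-sensitive fraction of transmission without assaying other release genes.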